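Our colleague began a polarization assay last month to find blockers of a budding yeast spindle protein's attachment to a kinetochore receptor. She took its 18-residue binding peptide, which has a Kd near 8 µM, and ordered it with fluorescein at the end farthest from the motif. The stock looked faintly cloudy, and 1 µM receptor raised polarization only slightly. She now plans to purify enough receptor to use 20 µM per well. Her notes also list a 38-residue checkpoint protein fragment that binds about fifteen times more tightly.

The purification should wait, because the choice of tracer is the likely problem. At 1 µM receptor, only about a tenth of this peptide would be bound even if it all dissolved. The cloudiness suggests that it does not, and distance between dye and motif is no guarantee of solubility. She can check by spinning the stock and measuring the dye left in solution. Using 20 µM receptor would make inhibitors appear weak while leaving any precipitation unsolved.

The checkpoint fragment is the more promising tracer, provided it uses the same site. She should look at it, and at any other partners, for common anchor residues, interchangeable motifs or receptor mutations that weaken both interactions. Low overall similarity does not rule it out. If the evidence fits, she should have those same 38 residues labeled and use the spindle peptide without dye.

Once the new conjugate proves soluble, she should determine its Kd with a receptor construct free of autoinhibitory segments. The amount to use is P = Kd × f/(1 − f) + f × L, for bound fraction f and total tracer L. Should Kd be 0.5 µM, binding half of 0.06 µM tracer would take 0.53 µM receptor, nearly forty times less than she planned.

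She must then add unlabeled spindle peptide in a series reaching about 160 µM, or twenty times its expected inhibition constant. Only a sigmoidal drop toward the free-tracer reading justifies proceeding, with that peptide as positive control. Its affinity should come from a full competition fit, as the IC50 will be too high.

Calorimetry can check the affinity ranking without labels, although her own polarization curve, repeated in plates with DMSO, should set concentrations. Hits need a pull-down with the spindle protein. Some may block both partners, and those that block only the spindle protein may go undetected.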